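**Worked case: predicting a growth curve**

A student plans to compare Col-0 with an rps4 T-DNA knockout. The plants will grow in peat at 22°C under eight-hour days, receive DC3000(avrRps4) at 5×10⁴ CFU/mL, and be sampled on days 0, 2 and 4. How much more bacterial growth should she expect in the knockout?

The design disables one defence but measures the combined effect of all. Whenever a remaining mechanism suffices, the missing one leaves little trace. The protein vinculin illustrates this: two contacts clasp it shut, and loosening one isn't enough to let it condense with its partner, talin.

Col-0's other clasp is backup resistance, due partly to its SNC1 gene. She may therefore see no extra growth, and wrongly judge RPS4 unimportant.

This particular backup can fail with just two degrees of warming, leaving the knockout fully susceptible at 24°C while wild type resists. Since experience differs between labs, she should check by growing and infecting a second set at 24°C, with empty-vector controls at both temperatures. She should avoid 28°C, where wild type also loses resistance.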